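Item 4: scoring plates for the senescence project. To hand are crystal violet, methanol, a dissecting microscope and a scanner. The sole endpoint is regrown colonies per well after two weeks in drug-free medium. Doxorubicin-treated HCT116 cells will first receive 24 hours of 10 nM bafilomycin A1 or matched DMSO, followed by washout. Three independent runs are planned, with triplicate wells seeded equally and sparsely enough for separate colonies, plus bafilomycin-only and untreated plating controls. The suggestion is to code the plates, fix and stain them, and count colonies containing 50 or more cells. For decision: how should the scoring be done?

Reaching 50 cells takes about six doublings. HCT116 cells normally double in roughly a day or less, so two weeks allows a cell to stay arrested for about a week and still produce a scorable colony. Cells that divide only two or three times before stopping leave groups of four to eight, well short of the threshold. Very late escapers will be missed, but the endpoint is explicitly regrowth within two weeks.

The main scoring hazard is that senescent cells are large. One can cover ten or more times the area of a proliferating cell and take up plenty of crystal violet, so a handful could resemble a small colony on a scan. That would undermine stained area or extracted dye as a readout. Counting cells avoids the problem, and a dissecting microscope readily separates a few flattened giants from a compact group of fifty.

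Bafilomycin might reduce colony formation regardless of senescence, but the bafilomycin-only and untreated controls measure that effect. Carryover is a small concern after washing out a 10 nM dose, and those controls undergo the same washout. Merged colonies would cause undercounting, but the seeding is already sparse enough to keep them separate. Equal seeding makes the counts per well comparable, and coding the plates keeps expectations from influencing borderline calls.

The workload is modest too. Four conditions in triplicate across three runs make 36 wells, which at a few minutes each is an afternoon's counting. Most colonies will be obviously above or below the cutoff, so only the marginal ones need counting cell by cell. Setting up and validating automated scanner thresholds would probably take longer than that. A senescence stain or metabolic assay would measure something other than the sole endpoint.

Score the plates as suggested: code them, fix with methanol, stain with crystal violet, and count colonies of 50 or more cells under the dissecting microscope. The triplicate wells give one mean per condition per run, and the three runs provide the comparison.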